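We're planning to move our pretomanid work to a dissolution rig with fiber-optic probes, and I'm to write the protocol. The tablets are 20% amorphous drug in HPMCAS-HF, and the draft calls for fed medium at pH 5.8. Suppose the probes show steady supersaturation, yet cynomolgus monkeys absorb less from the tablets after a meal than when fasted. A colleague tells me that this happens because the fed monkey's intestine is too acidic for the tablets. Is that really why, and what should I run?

That explanation is possible, but it hasn't been demonstrated. What I can rely on is that acidity holds this dispersion to about crystalline solubility at pH 5.0–5.5, which lies inside the reported fed monkey range of 5–6. Food might instead keep the tablet in the stomach, where it could gel or crystallize.

Changing the detector won't help if I still measure only at 5.8. I'll run dispersion and crystalline tablets in FeSSIF V2 at pH 5.0, 5.5, 5.8 and 6.0, using 30 mg of drug in 150 mL with paddles at 75 rpm and 37 °C. I'll express the dissolved concentrations as multiples of crystalline solubility and examine the leftover solids under the microscope. A separate, prolonged gastric run with gentle stirring will show whether the tablets gel or crystallize there.

In the protocol, I'll list both explanations as candidates. To size the food effect itself, I'll ask for fed and fasted dosing with matched dosage forms, including blood draws between 8 and 24 hours to catch the delayed peak.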